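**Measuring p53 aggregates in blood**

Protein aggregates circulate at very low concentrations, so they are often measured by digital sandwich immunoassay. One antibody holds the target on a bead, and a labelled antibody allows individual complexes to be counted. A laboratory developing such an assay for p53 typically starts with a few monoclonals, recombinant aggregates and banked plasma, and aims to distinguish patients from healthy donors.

The customary design uses one antibody for both capture and detection, which excludes monomers but admits native p53 dimers and tetramers. These probably explain why healthy plasma reads high. Instead, capture with DO-1, which binds all conformations, and detect with PAb240, whose epitope is exposed by unfolding, whether in aggregates or monomers. Compare both detectors on at least ten patient plasmas and ten identically collected controls. Select the pair that separates the groups and leaves controls near the blank. Do not select on recombinant aggregates, where the less discriminating DO-1 detector can be brighter.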